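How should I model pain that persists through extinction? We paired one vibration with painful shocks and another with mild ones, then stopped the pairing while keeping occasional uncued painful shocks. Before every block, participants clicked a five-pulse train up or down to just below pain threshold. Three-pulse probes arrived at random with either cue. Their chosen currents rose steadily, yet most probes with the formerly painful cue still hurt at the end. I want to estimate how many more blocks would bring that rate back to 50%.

Don't extrapolate to 50%, because your probes may exceed it with no learning left. People probably feel less pain from shocks they control, and surrounding painful shocks may sensitize them. The gap can outweigh both your lower target and your shorter train, leaving something like three quarters of probes painful.

For each person and block, subtract the safe cue's proportion painful from that of the formerly painful cue. Model how this difference approaches zero, with its uncertainty. If both rates are near 100%, a small difference may only reflect a ceiling.

Next, plot currents alongside mean ratings. Higher settings do not establish that habituation cancelled the bias, which returns with every self-adjustment. If both curves climb, recalibration may be helping to sustain the pain.

For another run, calibrate to −5 or lower on a −50 to +50 scale centred on pain threshold. Pilot probes within the real sequence until roughly half hurt across cues. Two pulses or a −10 target may help, but neither is validated, so also confirm that the conditioning shock remains painful.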